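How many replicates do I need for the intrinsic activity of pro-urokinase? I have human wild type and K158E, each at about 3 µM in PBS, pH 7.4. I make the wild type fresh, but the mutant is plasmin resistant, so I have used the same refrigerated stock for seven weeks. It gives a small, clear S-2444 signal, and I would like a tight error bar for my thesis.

Your mutant has sat uninhibited for seven weeks, and extra replicates cannot correct for that. K158E can still be cut after position 158, apparently by urokinase itself. Even at 4 °C, expect enough two-chain enzyme to bury an intrinsic activity of a few tenths of a percent.

Remake it, and keep both proteins in your PBS with 10 mM benzamidine from the end of dialysis. On a measurement day, do any concentrating first, then run one aliquot over size exclusion into plain buffer. Assay the moment it comes off, and don't save the remainder. Try 100 nM protein with 50 µM substrate at 37 °C, next to a blank and a two-chain standard.

The column won't rescue your old stock, because full-length activated enzyme elutes with the zymogen. Your signal may also vanish with new protein, in which case an upper limit belongs in the thesis.

The mutant evidence isn't strong, and benzamidine hasn't been shown to hold for a month. Compare every session with day zero, and start over if activity increases beyond replicate error.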